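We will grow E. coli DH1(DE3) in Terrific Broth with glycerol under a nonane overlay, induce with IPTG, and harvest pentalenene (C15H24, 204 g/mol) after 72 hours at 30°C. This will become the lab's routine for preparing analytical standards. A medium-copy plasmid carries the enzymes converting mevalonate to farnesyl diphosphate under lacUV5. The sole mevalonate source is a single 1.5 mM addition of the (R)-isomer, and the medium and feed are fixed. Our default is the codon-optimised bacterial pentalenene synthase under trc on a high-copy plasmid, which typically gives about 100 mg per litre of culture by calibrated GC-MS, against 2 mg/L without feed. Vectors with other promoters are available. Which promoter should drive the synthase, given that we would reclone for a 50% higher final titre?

The quantity to be improved is pentalenene accumulated after 72 hours. A different promoter could raise it if synthase expression currently leaves precursor unconverted, or if excessive expression burdens the cells enough to prevent conversion. Both are plausible with trc on a high-copy plasmid, but either requires that there be precursor left to gain.

Each pentalenene molecule comes from one farnesyl diphosphate, which needs three five-carbon units and hence three mevalonates. The feed is entirely the usable (R)-isomer, so 1.5 mM can yield at most 0.5 mM product. At 204 g/mol, that is 102 mg/L. Adding the 2 mg/L obtained without feed gives about 104 mg/L, against the roughly 100 mg/L already achieved.

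That agreement would mislead if the titre referred to the concentrated nonane layer or to uncalibrated peak areas, but it is calibrated and expressed per litre of culture. Nor does evaporation or incomplete capture hide a large reserve, since the recovered product already accounts for nearly all the feed.

The remaining source is the host's own MEP pathway, which can make precursor from glycerol. Reaching 150 mg/L would require it to supply about 48 mg/L, some 24 times the unfed titre. The same synthase already handles about fifty times that unfed amount when given precursor, which points to native supply as the restriction. Changing the synthase promoter might shift this small contribution, but there is no good reason to expect an increase of that size. It might also finish conversion sooner, but that would not improve the final harvest.

With the medium and feed fixed, the default is already close to its material limit, and a 50% gain is not a realistic return on recloning. I recommend keeping trc and adopting the existing construct for the routine preparation.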